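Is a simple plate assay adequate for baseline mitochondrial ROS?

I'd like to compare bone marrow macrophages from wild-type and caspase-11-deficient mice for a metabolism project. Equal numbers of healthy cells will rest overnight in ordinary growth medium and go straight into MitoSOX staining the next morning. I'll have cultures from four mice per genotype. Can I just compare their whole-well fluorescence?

A direct whole-well comparison is the standard approach, and its weakness appears when one genotype lyses more than the other. That happens during some infections that trigger pyroptosis, where similar fluorescence cannot show that the missing gene is irrelevant. Your cells are healthy and go from growth medium straight into dye. Nothing is triggering pyroptosis, so your plan is fine.

Distribute both genotypes across the same plate. Incubate with 2 µM MitoSOX in imaging solution for half an hour at 37°C in 5% CO₂, shielded from light. Rinse with PBS, add fresh imaging solution, and measure with excitation at 510 nm and emission at 580 nm. Keep the gain and staining time the same for all wells.

Subtract the blank and average the replicate wells so that each mouse contributes one value. Scale these values to the wild-type mean and compare the groups with a Welch's t-test. Report the difference and its confidence interval as your estimate of how caspase-11 loss affects resting MitoSOX signal.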